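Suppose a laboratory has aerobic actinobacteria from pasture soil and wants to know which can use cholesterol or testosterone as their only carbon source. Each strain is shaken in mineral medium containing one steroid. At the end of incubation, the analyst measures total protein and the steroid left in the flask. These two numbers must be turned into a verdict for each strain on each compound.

Growth requires both a working pathway and suitable delivery. A positive therefore establishes both, whereas a negative cannot identify which was missing.

To separate them, hold the strain and steroid fixed and change the delivery. If solubility or growth on another steroid predicted the right choice, one condition would suffice. Neither does, and a pair may respond to only one carrier. Each pair therefore needs testing with no carrier, with methyl-β-cyclodextrin and with tyloxapol, at levels tolerated on a known substrate.

The inoculum and growth on the carrier can contribute protein, so each condition needs its own baseline:

Net growth = protein with steroid − protein without steroid.

Steroid can also be lost without cells, so whole-culture extracts need a matched reference:

Fraction removed = 1 − (steroid in culture ÷ steroid in uninoculated control).

Because carriers cannot supply enzymes, reproducible growth with removal in any one condition demonstrates the ability. Three failures cannot prove its absence. Some removal requires additional substrate, so repeat those conditions with one, score that activity separately, and call whatever remains undetected under those conditions.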